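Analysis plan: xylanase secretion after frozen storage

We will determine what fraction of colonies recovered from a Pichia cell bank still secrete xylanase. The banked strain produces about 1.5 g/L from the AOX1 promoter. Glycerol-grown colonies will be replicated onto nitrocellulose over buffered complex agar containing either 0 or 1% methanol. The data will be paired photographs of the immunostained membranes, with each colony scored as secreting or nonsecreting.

The customary rule would score a colony positive only if methanol darkens it. That could reject good colonies, because strong secretors can stain fully on both plates, probably through partial derepression and stain saturation. We will instead include empty-vector colonies on every membrane, wash off the cells, develop equally, and score staining clearly above those controls at 1% as secretion. Methanol-free signal will not be subtracted. Because this expectation rests on little evidence, we will first check the parent strain on a methanol-free plate incubated away from methanol vapor.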